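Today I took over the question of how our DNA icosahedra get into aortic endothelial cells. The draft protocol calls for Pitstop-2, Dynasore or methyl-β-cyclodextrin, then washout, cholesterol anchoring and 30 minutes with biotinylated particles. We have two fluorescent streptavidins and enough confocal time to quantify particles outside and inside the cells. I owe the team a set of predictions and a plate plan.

What reaches the interior depends first on what sticks. Although cholesterol should insert without help from endocytosis, pretreated cells can still end up binding fewer particles. My prediction is therefore less signal in both compartments for every drug, with the size of the surface loss unspecified. The plate has to distinguish that loss from an entry defect.

First I will run dose ranges, watching attachment and cell health. I can start Pitstop-2 near 10 µM, remembering that doubling it may stress cells and disrupt binding.

Every well will get the same buffer and order of additions. In spare wells, a fluorescent complementary strand will report anchor loading. This matters especially for cyclodextrin, which may interfere with cholesterol anchoring.

After fixing, I will saturate outside particles with one streptavidin, permeabilise, and apply the other. An unpermeabilised well should be nearly blank in the second colour, or I cannot trust that colour as internal.

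The central calculation uses background-subtracted intensity per cell. S is treated surface over vehicle surface, and I is treated internal over vehicle internal, so each dye is compared only with itself. An I far below S suggests hindered entry. Comparable values mean that I cannot rule out attachment as the sole cause.

I will not report I/S as an exact correction, because extra binding tends to buy a smaller gain in uptake. Instead, a particle dilution series in vehicle wells will show how much uptake to expect at each surface level. Drugged cells must fall below that curve to convince me.

Finally, I will challenge any proposed route with click anchors, unanchored particles and binding at 4 °C, where endocytosis largely stops.

These controls are reasoned rather than validated, and the binding loss is unexplained and known from just one system. Our icosahedra may differ, which the surface channel will reveal.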